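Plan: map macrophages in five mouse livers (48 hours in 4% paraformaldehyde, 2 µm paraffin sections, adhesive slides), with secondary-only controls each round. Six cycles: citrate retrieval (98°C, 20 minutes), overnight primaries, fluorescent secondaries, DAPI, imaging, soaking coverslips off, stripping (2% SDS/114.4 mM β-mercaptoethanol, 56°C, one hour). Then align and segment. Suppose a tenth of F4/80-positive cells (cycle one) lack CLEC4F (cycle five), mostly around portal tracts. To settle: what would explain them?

Let's first ask whether cycle five still shows the cells we saw in cycle one. Heating, stripping and coverslip removal can lift tissue, and portal connective tissue could deform locally. However, thin, well-fixed sections on adhesive slides, with coverslips soaked off, usually hold well. To explain our result, damage would have to remove or displace a tenth of the macrophages, which would be obvious as missing or mismatched nuclei in each round's DAPI.

Could CLEC4F have faded through repeated treatment? We would then expect weaker staining throughout the section. Bright sinusoidal cells beside negative portal cells would argue against that, and against thin sections simply missing the stained membrane.

Now we add the anatomy. CLEC4F marks Kupffer cells, which live in sinusoids, whereas F4/80 also labels macrophages in portal connective tissue, around bile ducts and vessels. Those normally lack CLEC4F, and a tenth is a plausible share.

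The likeliest explanation is therefore a real population of non-Kupffer, portal-associated macrophages, probably largely monocyte-derived, although these two markers alone cannot establish origin. Once we have confirmed that their nuclei persist in cycle five, we can map them as such.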